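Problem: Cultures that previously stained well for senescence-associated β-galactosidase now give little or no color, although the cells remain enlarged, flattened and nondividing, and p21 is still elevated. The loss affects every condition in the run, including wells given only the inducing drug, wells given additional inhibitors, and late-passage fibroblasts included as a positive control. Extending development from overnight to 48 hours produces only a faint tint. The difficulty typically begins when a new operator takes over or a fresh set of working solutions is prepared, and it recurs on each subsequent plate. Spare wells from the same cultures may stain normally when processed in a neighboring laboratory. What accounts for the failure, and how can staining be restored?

The likeliest cause is staining solution with too high a pH. The assay detects lysosomal β-galactosidase well above its acidic optimum, so a small rise beyond pH 6.0 removes much of the signal. Failure of the positive control, with normal staining in another laboratory, places the fault in the reagents or handling.

Check the possible causes in this order:

1. The buffer may be wrong. Remake the 40 mM citrate/phosphate buffer and confirm that the complete mix reads pH 5.9 to 6.1 on a freshly calibrated meter. Remove residual PBS before adding it.
2. Fixation may be inactivating the enzyme. Use 2% formaldehyde with 0.2% glutaraldehyde for 3 to 5 minutes, and check the dilution.
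3. The X-gal may be degraded or too dilute. Prepare a fresh 20 mg/mL stock in DMF and use it at 1 mg/mL, with 5 mM each of fresh potassium ferrocyanide and ferricyanide.
4. Development conditions may have changed. Incubate sealed plates at 37°C without CO2 for 12 to 16 hours.

To locate the fault in one night, fix control fibroblasts in each laboratory and stain both sets with each laboratory's mix. Failure will follow either the fixation or the mix. An extra well at pH 4.0 that turns blue confirms that enzyme and substrate are working.

Until it is resolved, use the neighbor's solutions or a commercial kit. Underdeveloped plates can often be rinsed and restained, but overfixed ones must be repeated.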